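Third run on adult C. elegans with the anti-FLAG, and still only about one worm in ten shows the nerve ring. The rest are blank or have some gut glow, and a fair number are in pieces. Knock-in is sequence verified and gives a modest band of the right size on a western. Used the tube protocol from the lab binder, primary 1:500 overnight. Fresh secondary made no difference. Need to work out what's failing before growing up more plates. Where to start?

Start with permeabilization. Mostly blank worms plus fragments suggests uneven cuticle opening, and the gut glow is probably autofluorescence.

1. Stain leftover fixed worms with a proven antibody, such as anti-tubulin. Mostly blank worms point to an access problem. Include untagged N2 with anti-FLAG to check that the ring is specific.
2. If access fails, use synchronized young adults, fresh reducing agent and peroxide (or titrated collagenase, depending on your protocol), and gentle spins. Alternatively, freeze-crack on polylysine slides, then fix in cold methanol and acetone for five minutes each.
3. If tubulin stains evenly, suspect overfixation or low abundance. Try 1% formaldehyde for 30 minutes, primary at 1:200 and a far-red secondary, then tyramide amplification if needed.

If your protocol uses a protease, it might also be damaging the tag, so compare with enzyme-free freeze-cracking before digesting harder. Your existing plates should supply enough worms for a freeze-crack trial.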